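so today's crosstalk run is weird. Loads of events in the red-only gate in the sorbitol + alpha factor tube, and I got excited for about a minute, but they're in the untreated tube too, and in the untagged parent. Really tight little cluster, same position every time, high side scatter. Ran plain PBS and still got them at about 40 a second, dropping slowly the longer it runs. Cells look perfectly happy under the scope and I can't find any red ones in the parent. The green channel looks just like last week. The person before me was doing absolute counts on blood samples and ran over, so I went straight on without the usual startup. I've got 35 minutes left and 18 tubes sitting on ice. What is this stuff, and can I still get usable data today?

These are almost certainly leftover counting beads from the blood samples. They are uniform, fluorescent and high in side scatter, and their presence in plain PBS means they come from the instrument. Your cells are probably fine, and you can still get usable data.

Spend about seven minutes cleaning. Wipe the probe, backflush or prime twice, then run 10% bleach or the facility's cleaning solution on high for three minutes and water for two. Check with a fresh tube of PBS, since the old one may now contain beads. If the rate hasn't fallen, move on anyway.

Plot side scatter against red, or against an unused fluorescence channel, where counting beads usually glow and yeast won't. Use the PBS file to draw an exclusion gate, and check that it empties the parent's red-only gate without clipping real positives. Keep last week's voltages and save all events so you can refine this later.

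At a minute per tube, you have time for all 18. Vortex each, collect 10,000 to 20,000 yeast events, and run controls and key comparisons first. Rerun the tubes you've already done if you can, and finish with PBS to record the remaining background. If time runs out, add cycloheximide to 100 µg/mL and keep the rest cold and dark for the next slot, alongside controls. Tell the facility about the carryover.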